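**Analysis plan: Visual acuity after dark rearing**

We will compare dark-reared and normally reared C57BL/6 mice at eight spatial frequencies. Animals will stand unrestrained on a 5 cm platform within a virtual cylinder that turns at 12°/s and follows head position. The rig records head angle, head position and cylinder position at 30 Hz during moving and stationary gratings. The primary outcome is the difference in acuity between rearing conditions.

**Stimulus settings.** Before collecting outcome data, we will deliberately slow recentering. Minimizing lag risks a cycle in which a shift looks like looming, the mouse jumps, and its jump causes another shift. This could be mistaken for reduced acuity.

The center will be a trailing 20-frame mean of head position. Rotation and scored angles will bypass it. Since this window is not an established optimum, we will tune it on separate live mice, increasing it until the logs show no self-renewing bouts of shifts and jerks. It will then be locked for both groups and rechecked after any software or timing change. We will report offset divided by screen distance as the approximate bound on spatial frequency error.

**Scoring.** The response will be the proportion of frames with head velocity within 9°/s of the stimulus, minus the proportion obtained by scoring stationary trials against the same trace.

**Comparison.** Acuity will be the half-maximum of a logistic fitted to each curve's descending side. Controls should lie near 0.4 cycles/degree. We will report the group difference with its confidence interval.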